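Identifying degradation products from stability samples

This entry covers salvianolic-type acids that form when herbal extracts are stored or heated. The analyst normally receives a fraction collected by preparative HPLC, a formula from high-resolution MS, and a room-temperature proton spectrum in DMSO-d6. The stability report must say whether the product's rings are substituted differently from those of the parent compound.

1. Treat the C–H count as a minimum unless assignments already satisfy the formula. Aromatic and oxymethine peaks can selectively broaden away, mimicking new substitution.

2. Mix a few microlitres of D2O into the tube, rerun, and count newly visible peaks, because hidden protons may emerge. Precedent is limited, so compare both traces yourself.

3. If signals are still absent, run HSQC and HMBC warm, initially at 328 K, since carbons can also vanish at room temperature.

4. Compare ring patterns last, because each overlooked aromatic proton suggests a false substituent.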